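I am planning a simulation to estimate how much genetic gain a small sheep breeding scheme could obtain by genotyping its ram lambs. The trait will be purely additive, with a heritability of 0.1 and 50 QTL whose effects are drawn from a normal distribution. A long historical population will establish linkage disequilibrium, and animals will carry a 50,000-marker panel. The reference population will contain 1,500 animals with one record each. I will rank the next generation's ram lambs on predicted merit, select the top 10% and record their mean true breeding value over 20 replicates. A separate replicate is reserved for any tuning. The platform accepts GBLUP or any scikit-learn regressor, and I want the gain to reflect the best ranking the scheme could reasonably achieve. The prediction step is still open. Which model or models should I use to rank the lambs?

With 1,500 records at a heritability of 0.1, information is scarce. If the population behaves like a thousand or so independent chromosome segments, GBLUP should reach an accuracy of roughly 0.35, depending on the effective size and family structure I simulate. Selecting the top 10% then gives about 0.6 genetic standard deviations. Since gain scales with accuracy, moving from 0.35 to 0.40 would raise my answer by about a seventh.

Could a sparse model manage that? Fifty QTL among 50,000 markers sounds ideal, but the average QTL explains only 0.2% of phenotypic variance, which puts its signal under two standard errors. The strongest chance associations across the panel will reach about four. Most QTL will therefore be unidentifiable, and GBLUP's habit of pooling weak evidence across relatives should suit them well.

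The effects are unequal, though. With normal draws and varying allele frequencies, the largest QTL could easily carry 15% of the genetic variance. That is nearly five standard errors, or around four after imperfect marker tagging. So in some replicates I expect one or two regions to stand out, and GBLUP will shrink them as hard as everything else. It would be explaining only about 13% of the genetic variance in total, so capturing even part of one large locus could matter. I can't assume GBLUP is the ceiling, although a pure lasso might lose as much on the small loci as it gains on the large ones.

Which models could give those one or two regions their due without discarding everything else? An elastic net is one, and a random forest is another. Trees are known for finding interactions, but what matters here is that they choose markers. A large additive QTL will attract early splits across many trees, while averaging over the forest softens chance associations and retains some resemblance among relatives. Scarce, noisy records are also where GBLUP shrinks a large effect most severely, so they are no reason to rule the forest out. It could rank these lambs better, and I risk reporting too small a gain if I never try it.

I'll compare a random forest with GBLUP and an elastic net on the same 20 replicates. Tuning, including the forest's leaf size and the number of markers tried at each split, will use only the reserved replicate. I'll then take the model whose top 10% has the highest true breeding value averaged across replicates, and give its paired difference from GBLUP.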